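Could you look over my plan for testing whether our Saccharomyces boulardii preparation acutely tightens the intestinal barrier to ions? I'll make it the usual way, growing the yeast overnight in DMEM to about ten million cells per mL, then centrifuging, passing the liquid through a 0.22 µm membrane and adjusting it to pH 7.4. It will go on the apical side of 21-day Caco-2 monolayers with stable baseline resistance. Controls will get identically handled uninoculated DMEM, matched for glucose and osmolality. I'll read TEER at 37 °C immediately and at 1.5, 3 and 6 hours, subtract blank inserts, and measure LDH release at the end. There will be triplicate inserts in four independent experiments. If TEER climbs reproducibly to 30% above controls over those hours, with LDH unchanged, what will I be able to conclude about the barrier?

What reaches your cells is filtered, conditioned medium, and that matters for reading the result. Live yeast could keep fermenting in the insert or settle over the monolayer and affect the measurement. But they are several micrometers across, so centrifugation and a 0.22 µm filter remove that worry.

The overnight culture will also consume glucose and change the acidity of the DMEM, and Caco-2 resistance can respond to both, as well as to osmotic shifts. You have corrected the pH and matched glucose and osmolality, so those are poor explanations for a difference. The resistance of the fluid and support is dealt with by your blanks, and any small remaining difference in conductivity is unlikely to produce 30% on a mature monolayer. It would also be there at the immediate reading, whereas you are describing a climb over hours.

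Cooling raises TEER, but you are reading at 37 °C. Changing the medium disturbs it too, but your controls go through the same disturbance and recovery. Stable, 21-day monolayers make ordinary maturation an unlikely cause. Unchanged LDH argues against cell lysis, which would generally lower resistance anyway, and four independent experiments protect you from being persuaded by one unusual plate.

Then there is whether the measurement fits the claim. TEER would not tell you about the passage of proteins or bacteria, but you asked about ions, and resistance directly measures how readily they cross. It combines the routes between and through cells, so it won't identify a particular junctional protein or channel as the cause. You don't need that mechanism to establish the effect.

If you get that result, I would be confident in concluding that cell-free medium conditioned by S. boulardii acutely tightens the barrier to ions in Caco-2 monolayers, without detectable membrane damage. The plan answers your question, so go ahead and run it.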